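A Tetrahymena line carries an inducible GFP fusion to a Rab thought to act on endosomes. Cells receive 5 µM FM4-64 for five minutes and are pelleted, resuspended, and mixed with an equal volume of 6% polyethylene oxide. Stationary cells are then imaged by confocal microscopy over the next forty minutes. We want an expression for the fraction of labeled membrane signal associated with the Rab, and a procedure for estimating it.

Begin with the pixels. Thresholding each channel gives two masks. Let D be the summed dye intensity in the dye mask, and S the part also inside the GFP mask. An undisturbed cell scores M = S/D.

Mounting can add another term. Immobilized Tetrahymena may develop apparent multivesicular phagosomes that accumulate FM4-64, increasingly as the slide ages and especially in polyethylene oxide. Suppose they contribute intensity B, lack the Rab, and leave the remaining distribution unchanged. Then

M′ = S/(D + B) = M(1 − f), where f = B/(D + B).

Bodies holding a third of the dye therefore remove a third of the score. If they carry the Rab or autofluoresce, B can enter the numerator and raise it instead. Averaging more cells cannot cancel a systematic error, and a healthy outline in transmitted light does not establish that B is small. We must select cells in which it is.

1. Induce just enough to see the pattern. Reduce food vacuole autofluorescence with two hours in 0.2% yeast extract containing 0.003% iron EDTA.
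2. Label as described, adding the 900 kDa polymer just before mounting.
3. On a pilot slide, time the appearance of phagosome-sized stained bodies enclosing smaller vesicles, as distinct from ordinary food vacuoles and posterior endosome clumps. Fix an exclusion rule and slide lifetime.
4. Image early and remount often. Endosomal Rabs show overlap within ten minutes.
5. Hide GFP and examine the dye at every depth. Accept only cells with few or no bodies, logging rejections and mount age. Masking out B is less safe because S and D may also be disturbed.
6. Acquire both channels simultaneously in single planes and calculate S/D. Use GFP intensities and the GFP mask for the reciprocal score.

The derivation predicts a bias, but its actual size is not established. Plot scores and rejection rates against mount age. If scores drift, compare new and old mounts at matched times after labeling. Compare rejection rates with untagged cells too.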